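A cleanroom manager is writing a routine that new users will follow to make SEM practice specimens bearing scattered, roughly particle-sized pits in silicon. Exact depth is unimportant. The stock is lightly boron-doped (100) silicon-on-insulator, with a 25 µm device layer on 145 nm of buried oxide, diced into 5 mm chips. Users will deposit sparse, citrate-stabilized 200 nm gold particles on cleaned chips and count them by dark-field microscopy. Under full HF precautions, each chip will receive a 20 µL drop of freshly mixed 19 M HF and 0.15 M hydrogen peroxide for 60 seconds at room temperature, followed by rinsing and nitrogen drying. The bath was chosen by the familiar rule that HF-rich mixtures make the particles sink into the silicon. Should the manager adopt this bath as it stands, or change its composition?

We want holes that a beginner can find in the SEM, so let's see what could deny us those. Gold catalyzes peroxide reduction, which oxidizes the adjacent silicon, and HF dissolves it. Here HF makes up about 99 percent of the two reagents by moles, so dissolution should keep pace and the attack should stay near each particle. Could we be short of oxidant? Our drop holds 3 µmol of peroxide, while a 200 nm pit removes less than a femtomole of silicon. Sparse particles won't exhaust it. The low concentration moderates the rate, but we need only a visible depression, and typical rates of a tenth of a micrometer per minute or more would provide one.

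Does the buried oxide matter? It insulates the device layer from the handle, but both half reactions occur at the particle, so we need no current through the wafer. Boring through 25 µm in a minute is implausible, and any HF reaching the chip edge would undercut the oxide by a negligible fraction of 5 mm. Light boron doping permits etching and makes widespread porosity less likely.

Now, could we mistake something else for a pit, or overlook a real one? In dark field, gold and pits both scatter light, but we only use that count before etching. In the SEM, gold lodged in a shallow pit could look like a bright particle resting on the surface, while a deeper one would leave a dark opening. Ordinary stage tilting distinguishes these, so neither calls for different chemistry. Particles may also wander below the surface, but their entrances should remain roughly particle-sized. Adding peroxide would buy depth we don't need while risking wider, porous rims.

We can be fairly confident that the familiar rule holds here, and the manager should adopt the bath as it stands.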